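Stain a developing fly wing whose TOR growth pathway is overactive, and you'll see less of a survival protein called DIAP1. Ordinarily that means its regulator, Yorkie, has been turned down. Yet Yorkie's transcriptional activity shows no detectable drop. Something else, possibly a response promoting cell death, lowers the protein.

Now take macrophages, where we spot torn internal membranes by the protein galectin-8 collecting on them. Mop up calcium with BAPTA-AM and the spots vanish, though the damage remains, because the marker is no longer recruited. In both experiments, what we did interfered between the event and our evidence for it.

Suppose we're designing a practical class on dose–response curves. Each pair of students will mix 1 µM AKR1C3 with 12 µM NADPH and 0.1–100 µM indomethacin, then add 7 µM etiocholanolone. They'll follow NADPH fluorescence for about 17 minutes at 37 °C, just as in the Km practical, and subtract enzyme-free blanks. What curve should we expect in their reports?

Again there's a gap between event and evidence, and whatever the treatment does inside that gap will be read as biology. The event is steroid reduction. Our galectin is the glow of NADPH, and our chelator is indomethacin, which dims it, although this time the interference is optical.

You might guess that the curve simply shifts. Here you have to know the system. The reaction is so slow that, with inhibitor present, a blank can lose signal faster than a well containing enzyme. Students may report negative activities and others far above 100%, and conclude that they can't pipette.

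An assay that works for the Km practical can therefore fail for the IC50, and recalibrating at each dose won't help, since a negative number divided by a positive factor stays negative. Have the class stop reactions at about 1000 seconds, within the linear phase, with 200 µL cold acetonitrile. They should add methyltestosterone as internal standard, extract, derivatise and submit the samples for GC-MS. From the product measurements, expect a falling sigmoid with its midpoint near 5 µM.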